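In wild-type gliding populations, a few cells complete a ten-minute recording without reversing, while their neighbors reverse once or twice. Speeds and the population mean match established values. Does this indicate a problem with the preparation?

No, that is what you'd expect from a healthy preparation. When cells average only one or two reversals per recording, some will show none by chance. If reversals were random with a mean of 1.5 per movie, about 22% of cells would have none, and more regular timing would lower that fraction. With normal speeds and a normal population mean, you can carry on.

Keep those cells in the analysis, since dropping them would inflate the rate, and divide total reversals by total tracked time. If you need individual reversal intervals, record for 30 to 60 minutes, because ten-minute movies cut off the long ones.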